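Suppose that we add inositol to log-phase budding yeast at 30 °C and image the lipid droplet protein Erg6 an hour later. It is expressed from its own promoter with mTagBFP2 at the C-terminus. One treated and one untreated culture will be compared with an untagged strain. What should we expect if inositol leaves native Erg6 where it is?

Everything we learn will come from a single modified form of the protein. An attachment can block contacts or create them, even when it seems idle. For example, a tag for triggering protein destruction kills yeast that depend on an already weakened kinase before the trigger is ever applied, probably by weakening it further.

Our supposedly idle attachment is the fluorophore, and we cannot count on seeing normal droplets alone, not least because Erg6–mTagBFP2 appears to aggregate and substantially reduce droplet number. Many mTagBFP2 fusions to internal yeast proteins also outline the plasma membrane, in some experiments and not others. Nobody knows why. If the outline falls in the treated sample, inositol will get the credit, and the untagged strain excludes only autofluorescence.

Treat any such ring as a suspected tag artifact. Build Erg6–GFP with the same promoter, linker, terminus and copy number. Image both strains, with and without inositol, on at least three separate days, and record each day's fraction of ringed cells. Claim movement only if it reproducibly follows inositol with GFP as well.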